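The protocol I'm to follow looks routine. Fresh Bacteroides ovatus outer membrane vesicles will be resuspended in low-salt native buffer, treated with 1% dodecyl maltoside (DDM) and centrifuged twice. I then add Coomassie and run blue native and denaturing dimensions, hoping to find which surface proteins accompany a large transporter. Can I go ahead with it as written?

Salt is the familiar enemy of native gels, but this buffer has little of it. I'm less comfortable that both cleanup steps work on the same principle. Whatever stays dissolved through the first will stay dissolved through the second, so repetition can make a sample look cleaner while leaving a soluble interferent untouched.

Here the detergent will keep membrane lipid in both supernatants. That is a plausible, though unproven, reason why vesicle extracts can run as smears. I recognise a partner by its spot lying directly above or below the transporter's, so smearing would cost me true partners, even plentiful ones.

I'll amend the protocol, because clarification alone may leave these complexes unresolved and a filter wash can uncover them. Ahead of the dye, 200 µl of extract will be made up to 2 ml with cold native buffer containing 0.5% DDM, then concentrated to 200 µl at around 3,000 × g. I need 100 kDa regenerated cellulose, since a tighter membrane would hold back DDM micelles of about 70 kDa. After a new protein assay, each 20 µl gets 0.5 µl of 5% G-250 as I load.

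The evidence is too narrow to assume success in my strain. My first run will include untreated extract and a portion rewashed with 0.1% DDM, all at equal protein, and I'll keep the simplest preparation that shows well-defined, aligned spots.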